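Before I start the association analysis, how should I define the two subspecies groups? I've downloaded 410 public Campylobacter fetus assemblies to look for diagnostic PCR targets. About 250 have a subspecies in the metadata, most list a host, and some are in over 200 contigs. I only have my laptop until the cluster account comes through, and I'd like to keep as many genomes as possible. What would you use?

I'd define the groups from a core genome SNP tree and use the metadata only to check them. Deposited names rest on a mixture of glycine tests and PCRs that often disagree with phylogeny, and a tree also recovers your 160 unlabelled genomes. Expect most subspecies conflicts to be genomes labelled fetus that fall within venerealis, since venerealis, especially biovar intermedius, can pass for fetus by growing on the standard 1% glycine plate. Keep those and group them by the tree.

Filter on content rather than contig count, because venerealis is rich in repeats and mobile elements, so a 200 contig cutoff could preferentially remove your target group. Keep assemblies of roughly 1.7 to 2.3 Mb with at least 95% completeness and under 5% contamination, using NCBI's CheckM figures where available, and remove duplicate BioSamples. Then run skani or FastANI against strain 82-40. Mammalian C. fetus should be around 99% or higher, while the reptile-associated subspecies testudinum is around 92%. Set those aside for specificity testing.

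Align the rest with SKA2, which tolerates draft assemblies and runs comfortably on a laptop, mapping to 82-40. Mask recombination with Gubbins and build the tree in IQ-TREE with GTR+G and 1,000 ultrafast bootstraps. Allow a few hours. Parsnp is a good alternative, although poor assemblies shrink its core.

Call venerealis the well-supported, cattle-associated clade containing NCTC 10354 and 97/608, including biovar intermedius, and treat the remaining mammalian lineages as fetus. Host and MLST are useful checks, but cattle carry both subspecies and ST4 isn't exclusive to venerealis. Don't assign groups using ISCfe1 or other PCR markers, as that makes your search circular. Leave ambiguous genomes unassigned, and run the analysis with and without those whose labels conflict. If your assay must predict the glycine result instead, use only strains with documented phenotypes at known glycine concentrations.

Because the trait is a single clade, population structure correction will erase the signal you want. Rank genes or unitigs by sensitivity and specificity, counting near-identical outbreak isolates once. Discover candidates in the better assemblies, then BLAST them against all 410, checking raw reads where possible before believing an absence, since a contig break can look like a missing target.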